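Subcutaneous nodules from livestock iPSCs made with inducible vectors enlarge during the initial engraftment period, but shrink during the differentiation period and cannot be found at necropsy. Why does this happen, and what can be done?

Most likely the cells still depend on the transgenes. Doxycycline drives early growth, but livestock lines often lack a self-sustaining pluripotency network, so even established grafts can shrink within days of withdrawal.

Keep dox going until nodules approach 10 mm, allowing roughly seven weeks within humane limits. Then withdraw, measure daily and collect a week later, or sooner if they fall to 5 mm. Stain for germ layer markers, which can already be detectable. Timing may vary by line, so pilot longer withdrawal in extra mice. Tattoo the site and fix that skin even if it looks empty. The lasting fix is choosing clones that retain endogenous OCT4 and NANOG and survive withdrawal in culture.

Timing separates the alternatives. A lump fading within two or three weeks may be just Matrigel, so inject more cells as clumps. Regression while still on dox suggests rejection, so use NSG hosts.

If grafts still vanish, try the kidney capsule or embryoid bodies with gradual withdrawal.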